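A process stopped early can seem to have reached its limit. The enzyme ACF slides protein spools along DNA. When enzyme is scarce, certain damaged spools linger mid-strand for hours, probably because they equilibrate slowly. A short experiment misses their onward journey toward the far end.

Worms missing two inhibitors of sensory signalling also invite a premature verdict. They barely avoid quinine at a time when worms missing just one respond strongly, but catch up later, possibly as hunger damps excessive signalling. Both observations end before the response does.

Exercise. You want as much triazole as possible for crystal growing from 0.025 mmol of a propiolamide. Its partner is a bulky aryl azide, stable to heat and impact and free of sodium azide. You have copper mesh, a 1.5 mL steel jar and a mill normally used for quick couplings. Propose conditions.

Solution. This is a difficult case in a workflow built for easy ones, where customary stopping times cut slow responses short. Like the lingering spool or the doubly mutant worm, your hindered pair could seem finished prematurely, wasting scarce alkyne.

Time is only part of the remedy. Limited evidence shows that sodium ascorbate improves yields even from metallic copper, for reasons still unproven. Combine the alkyne with one equivalent of ascorbate, 1.5 of azide and eight times its mass of acid-rinsed mesh. Add 0.23 µL dichloromethane per milligram of solids, mesh included. Mill at 30 Hz, check at 3, 6 and 8 h, and work up when conversion stops increasing.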